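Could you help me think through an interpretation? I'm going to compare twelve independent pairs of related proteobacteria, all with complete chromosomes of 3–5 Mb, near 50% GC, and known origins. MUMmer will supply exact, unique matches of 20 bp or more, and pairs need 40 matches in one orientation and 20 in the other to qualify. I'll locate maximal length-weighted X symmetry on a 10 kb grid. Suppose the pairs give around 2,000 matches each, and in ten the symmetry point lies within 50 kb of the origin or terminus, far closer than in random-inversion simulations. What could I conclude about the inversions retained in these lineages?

I'll start with where the matches come from. Most should be inherited sequence, but some will be accidents. Two 4 Mb chromosomes offer about 3 × 10¹³ comparisons across both strands, and a given 20-mer matches about once in 10¹², so I expect roughly 20 to 30 chance matches. That is around 1% of 2,000, and less after length weighting. Codon bias could raise it severalfold, but these hits would still scatter across the plot. To move the maximum, they would have to line up and rival a real arm of the X. They might help an uninverted pair scrape past the 20-match threshold, but they wouldn't steer ten pairs towards the replication axis.

Next I ask what gets left behind. Uniqueness removes repeats such as rRNA operons, and exact matching loses diverged sequence, which thins the arms without moving them. The surviving reversed matches fall on an antidiagonal whose position reflects the inversion centre. Length weighting then favours large segments, so small local inversions could go almost unheard. That limits which inversions I am describing, but doesn't manufacture symmetry around the origin.

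Finally, the grid rounds the position by about 5 kb, well inside the tolerance. Reflection on a circle has two opposite fixed points, so origin and terminus represent essentially one axis. Your windows cover roughly 4 to 7% of a chromosome, giving fewer than one expected hit in twelve against ten observed, in line with your simulations.

I would conclude that, in most of these lineages, the retained large inversions are preferentially centred on the origin–terminus axis, swapping genes between replichores while roughly preserving their distance from the origin. This needn't hold for every inversion, and it doesn't tell me whether symmetric inversions arise more often or asymmetric ones are removed by selection.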